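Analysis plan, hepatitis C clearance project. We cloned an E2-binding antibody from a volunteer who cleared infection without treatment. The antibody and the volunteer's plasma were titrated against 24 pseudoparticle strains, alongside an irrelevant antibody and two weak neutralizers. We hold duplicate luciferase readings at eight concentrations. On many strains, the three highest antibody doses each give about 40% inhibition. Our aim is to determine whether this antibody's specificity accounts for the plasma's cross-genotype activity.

Curve height will determine the endpoint, because IC50 scores reproducible partial inhibition as resistance and could make a matching antibody appear narrow.

We will fit y = T/[1 + (m/c)^h], with concentration c, midpoint m, slope h and an unconstrained plateau T. If several plateaus lie near or below 50%, all strains will be scored by absolute IC20 = m × [20/(T − 20)]^(1/h). Sensitivity will require T above 20 and repeatable, dose-dependent inhibition reaching 20% within the tested range.

This cutoff has only limited support, from HIV, so our controls must justify it. The irrelevant antibody must give no IC20, and the weak neutralizers must stay narrow. If noise crosses 20%, we will raise the threshold above it before examining plasma results.

We will then tabulate overlap with plasma-positive strains and calculate Spearman's correlation against ID50, tying resistant strains as least potent. Overlap with a strongly negative coefficient will support shared specificity, subject to confirmation with existing epitope-mutant pseudoparticles.

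Reports will include maximum inhibition and IC20, IC50 and IC80 breadth, noting that an antibody plateauing below 50% cannot alone generate the plasma titer.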